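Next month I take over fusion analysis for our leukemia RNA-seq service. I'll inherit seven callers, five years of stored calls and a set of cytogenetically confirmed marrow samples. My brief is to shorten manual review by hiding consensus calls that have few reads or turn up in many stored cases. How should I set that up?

Stored calls can make a genuine fusion look commonplace, and a frequency rule then hides it despite consensus. That's established only for one pair in a synthetic control, so our archive needs its own check.

I'll keep known pathogenic pairs visible whenever at least two callers detect them. This does nothing for unlisted drivers. The confirmed marrows will therefore go through with hiding off, hiding on, and hiding plus my exception, and I'll find the rule behind every dropout. I'll switch on frequency filtering only together with the exception.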